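Perception researchers would ordinarily take higher accuracy to mean better processing. But when flashed items are obscured by a masking pattern, some are hidden more thoroughly than others. A sorting rule that assigns those items the same answer gains accuracy, probably because observers learn what to say when they see nothing.

An immunologist may likewise take equal cytokine release to mean equally stimulating bacteria. If macrophages engulf more of one strain, however, its numbers probably compensate for a weaker effect per bacterium. Both comparisons credit one side for an advantage unrelated to the question.

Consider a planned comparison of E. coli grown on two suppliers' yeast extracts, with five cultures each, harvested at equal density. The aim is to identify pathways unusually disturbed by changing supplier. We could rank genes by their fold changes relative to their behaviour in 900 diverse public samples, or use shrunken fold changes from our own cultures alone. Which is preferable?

The unearned advantage here belongs to genes that vary greatly in every setting. This transcriptional plasticity enlarges fold changes as extra uptake would enlarge cytokine release, and pathways concentrate plastic genes as a rule concentrates hidden items. Shrinkage deals with replicate noise and leaves this range unmodelled. The second option would therefore highlight habitual stress responders and could miss a telling shift in constrained metabolism.

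Take the first option. Visibility and bacterial load can be matched experimentally, but plasticity is removed by regression. In the normalised compendium, fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS, with span 0.7. Plasticity is the residual plus the average fitted value. Next, for significant genes in each direction, fit absolute log2 fold change against plasticity on logarithmic axes, with span 0.5. Run enrichment on residual-based scores that preserve direction. Because pathway-level evidence is still limited, present the unadjusted ranking too and verify new hits independently.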